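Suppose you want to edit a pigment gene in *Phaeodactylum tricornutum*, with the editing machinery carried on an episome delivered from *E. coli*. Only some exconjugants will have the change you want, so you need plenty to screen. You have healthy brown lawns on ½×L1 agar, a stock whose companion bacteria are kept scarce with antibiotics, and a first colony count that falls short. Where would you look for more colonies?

Look at what the diatoms were growing on before they met the donor. You have learned that algae live on light and minerals, and that broth in a non-axenic culture only feeds contaminants. Here that reasoning lets you down.

Make your ½×L1 agar with 50 mL of LB per litre, and grow the recipients on it for four days at 18°C under lights. Check under the microscope that bacteria have not taken over, bring the diatoms to 5 × 10⁸ per millilitre, and mate on the same kind of agar.

You gain two separate things. You scrape off about twice as many cells. Then, even after adjusting to the same density, you get about twice as many exconjugants. Simply growing more plain plates would buy you only the first. Perhaps organic nutrients alter the diatom's physiology, but that is unproven.

The evidence comes from a single strain, so test yours on both media with equal cell numbers. If bacteria are plentiful, reduce them first. If they are merely present, put the LB in.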